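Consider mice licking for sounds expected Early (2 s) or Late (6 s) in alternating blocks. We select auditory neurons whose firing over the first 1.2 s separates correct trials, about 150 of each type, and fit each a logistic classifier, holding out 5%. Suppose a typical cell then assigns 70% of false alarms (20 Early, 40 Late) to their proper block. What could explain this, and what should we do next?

A single-cell logistic classifier learns a firing-rate boundary between the two block types. With about 150 training trials of each, it has no built-in preference for either label. The held-out 5% is only about 15 trials, which also helped select the cells, but the false alarms entered neither selection nor fitting and provide a separate test.

One might notice that always answering Late would score 40 of 60, or 67%. For that to explain the result, however, firing on false alarms would have to shift to the Late side in most cells despite balanced training. The obvious influence, preparing to lick prematurely, should if anything make trials look Early, pushing accuracy toward 33%.

The likeliest explanation is that early firing carries information about the current block, consistent with temporal expectation, and retains it when the mouse licks in error. Next, report Early and Late accuracy separately, average them, and summarize across cells and mice. Then ask whether misclassified trials have lick times suited to the other block, which would link the signal to what the mouse expected.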